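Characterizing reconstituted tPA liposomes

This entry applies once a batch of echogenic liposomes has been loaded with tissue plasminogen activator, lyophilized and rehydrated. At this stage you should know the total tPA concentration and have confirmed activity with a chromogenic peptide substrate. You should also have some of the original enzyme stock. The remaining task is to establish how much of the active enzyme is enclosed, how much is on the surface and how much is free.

Measure enclosure by protection from PAI-1. Subtracting intact from lysed activity can miss the entire enclosed pool, because that pool may cleave small substrates while the liposomes are still whole.

1. Adjust liposomes and a free tPA control to 3–5 µM enzyme in 20 mM HEPES, 130 mM NaCl, pH 7.4. The control shows how unshielded enzyme behaves.
2. Assign each to tubes A (buffer), B (PAI-1), C (Triton X-100) and D (both). Equalize final volumes so that rates are comparable.
3. Incubate with 0.5% Triton, then with a two- to fourfold molar excess of active PAI-1 over total tPA, for five minutes apiece at room temperature. This order opens the liposomes in D before inhibition.
4. Dilute 40-fold and onward in series, including 1 mg/mL BSA to limit adsorption.
5. Add 100 µL to 100 µL of 2 mM peptide substrate and record blank-corrected initial slopes at 405 nm where rate scales with concentration. Avoid plasminogen-coupled detection, which misses enclosed enzyme.
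6. Calculate **percent enclosed = 100 × B/A**, and list 100 × D/C as background. Each ratio keeps detergent matched. **Do not treat activity in B as a failed control, because it is the quantity being measured.**
7. Rule out insufficient inhibitor. Free tPA should be almost abolished, D should lie well below B, and B should plateau as PAI-1 increases.
8. Correct C for Triton's effect on the control and compare it with A, because experience is mixed across laboratories. A clearly larger C suggests restricted substrate access. In that case, put the corrected C into 100 × [1 − (A − B)/C].
9. Spin another aliquot at 14,000 × g for 20 minutes, wash in physiological buffer and assay every fraction. About half the activity may wash away as free or loosely bound enzyme. Count the pellet's PAI-1-sensitive activity as surface-bound, since pelleting alone overstates enclosure.

Protection establishes that enzyme is shielded, but leaves its exact location open.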